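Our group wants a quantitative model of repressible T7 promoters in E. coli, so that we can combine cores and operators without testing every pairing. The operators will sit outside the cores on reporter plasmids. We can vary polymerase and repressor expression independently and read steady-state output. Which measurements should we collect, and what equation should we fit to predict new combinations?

Build the model around the fully repressed state. T7 promoters keep transcribing at saturating repressor, leaving a floor that depends on the operator and grows with drive. Ordinary competitive binding sends them all to one background, so it overestimates repression and transfers poorly between cores. Fit this instead:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where x = T/K_A.

G is output, T is polymerase level, R is repressor level and x is drive. Amplitude α, background β and exponent m are shared for one polymerase. Each core has its own activation constant K_A. Each repressor and operator arrangement has its own K_R, n and δ. Keep δx outside the fraction so that it survives when repressor saturates.

1. Put a reporter in place of the polymerase gene, and then the repressor gene, to calibrate T and R.
2. Run a polymerase titration with no repressor. Leave m free, though 1.34 works for T7. Derive each additional K_A from unrepressed output at subsaturating polymerase.
3. Remove operators that give expression on their own. Read every promoter you assemble without polymerase, because joining core and operator sometimes creates host-driven activity. Adding this to β is a workable correction.
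4. For each arrangement, titrate repressor at constant drive and fit K_R, n and δ. Verify that repressor expression is still climbing where output flattens, since a saturated inducer response can look like a floor.

Expect predictions usually within 1.5-fold across a hundredfold range of drive. That error is averaged over whole curves, so examine the floor separately.

Let your titration decide. If output reaches the no-polymerase control, leave out δ for that drive only. If it plateaus higher, use δ to predict a very different core and compare with measurement on a log scale. Share δ across cores when the floor agrees, and measure each condition when it doesn't.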